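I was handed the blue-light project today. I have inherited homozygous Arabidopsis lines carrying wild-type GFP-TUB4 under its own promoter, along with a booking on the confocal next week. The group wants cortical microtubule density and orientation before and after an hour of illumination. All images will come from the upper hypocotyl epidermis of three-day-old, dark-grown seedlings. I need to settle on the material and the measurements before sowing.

The usual approach is to image the wild-type fusion as it stands, and its weakness is poor incorporation in roots. There it stays cytosolic, however good the shoot looks. For root work I would replace Thr166 with alanine and keep the native promoter. But every cell in this project is in the hypocotyl, an aerial tissue where wild-type GFP-TUB4 labels microtubules. I therefore have no reason to rebuild anything, and I will sow the lines I was given.

I will pick a line with distinct filaments and little background in the upper hypocotyl. As with any microtubule marker, I will grow untransformed seedlings beside it and check for altered elongation or twisted cell files.

For density, I will draw a line across each cell, count the filaments crossing it and divide by its length, keeping the line perpendicular to the prevailing array. I will record filament angles relative to the cell's long axis and confirm the labelling with an independent microtubule label. Next week's booking can stand.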